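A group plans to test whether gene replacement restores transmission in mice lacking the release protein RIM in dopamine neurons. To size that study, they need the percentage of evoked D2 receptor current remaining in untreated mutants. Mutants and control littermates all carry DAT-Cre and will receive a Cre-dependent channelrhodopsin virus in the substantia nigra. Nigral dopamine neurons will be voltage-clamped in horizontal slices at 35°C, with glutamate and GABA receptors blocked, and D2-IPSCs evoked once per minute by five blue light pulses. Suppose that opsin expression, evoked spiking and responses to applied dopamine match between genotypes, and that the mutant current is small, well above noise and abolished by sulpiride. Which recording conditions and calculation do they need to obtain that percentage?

The quantity wanted is mutant current as a fraction of control current, so I need to know whether anything besides release could separate the genotypes. Opsin expression and spiking match, which takes care of the stimulus. Responses to applied dopamine match, so receptors and potassium channels are unlikely to distort the ratio. DAT-Cre can lower transporter expression, but both groups carry it.

The small mutant response makes it tempting to add cocaine, L-DOPA or extra calcium. However, these could push control responses toward saturation while enlarging mutant ones, inflating the percentage. Since the current is already well above noise, boosting it buys nothing.

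Could calcium entering through channelrhodopsin release some dopamine independently of spikes? Possibly, and that component might weigh more heavily in mutants. It would matter for a claim about the mechanism of residual release, but it still belongs in the baseline for a rescue study using the same light stimulus. I see no need for a tetrodotoxin subtraction.

The recorded neuron also has its own photocurrent, and an equal inward tail would distort a small outward current more than a large one. Most of it should decay within tens of milliseconds, though, while the D2 current peaks hundreds of milliseconds later. Abolition by sulpiride already identifies that slow response.

I would therefore keep the stated conditions, using a potassium-based internal solution with ATP and GTP, a holding potential near minus 60 mV, and identical calcium and light settings, without release enhancers or uptake blockers. I would average about five stable sweeps per cell, measure the outward peak from the prestimulus baseline, and average cells within each mouse. The percentage is 100 times the mean of the mutant mice divided by the mean of the controls, with variation between mice supplying the confidence interval and informing sample size. My one precaution is to accept cells on recording quality regardless of response size, since discarding weak responses would flatter the mutants. I am confident this simple ratio is what they need.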